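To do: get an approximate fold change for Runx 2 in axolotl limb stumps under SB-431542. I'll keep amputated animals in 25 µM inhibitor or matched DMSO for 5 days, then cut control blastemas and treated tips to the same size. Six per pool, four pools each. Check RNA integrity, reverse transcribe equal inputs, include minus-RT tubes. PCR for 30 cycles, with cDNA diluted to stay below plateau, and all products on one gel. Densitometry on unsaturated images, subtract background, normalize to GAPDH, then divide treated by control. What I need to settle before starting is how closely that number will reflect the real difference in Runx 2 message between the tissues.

The final ratio equals the true Runx 2 change divided by any change in GAPDH, so the reference deserves attention first. Blocking TGF-β signaling could alter glycolytic gene expression or lower transcription generally. However, equal RNA inputs and normalization largely remove a general shift, and SB-431542 is a receptor kinase inhibitor with no expected global block on transcription. GAPDH itself would have to move about twofold to create or erase a twofold result. A smaller drift is more likely, and the raw GAPDH bands from equal inputs would reveal a large one.

Endpoint PCR could also compress the difference, especially for abundant GAPDH at 30 cycles. The plan already dilutes cDNA to stay below plateau and avoids saturated images. Provided that the dilution suits each primer pair, band intensity will track input, and differences in efficiency or staining between the two amplicons will largely cancel in the treated-to-control ratio.

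Treated tips will probably contain less blastema and proportionally more mature stump tissue, even when cut to the same size. This affects any claim about regulation within a given cell type, but it is part of the real difference between the tissues being compared.

The number should therefore be a fair approximate measure of relative Runx 2 message, and the plan can proceed as written. As a rough guide, a change of twofold or more should be right in direction and general size, while a difference of 20 to 30% will be beyond what gel densitometry can resolve confidently.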